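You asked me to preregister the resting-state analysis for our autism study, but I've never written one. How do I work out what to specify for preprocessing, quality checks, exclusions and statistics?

Start from the secondary data or general preregistration template on OSF, and write it like a methods section, detailed enough that someone else would make the same choices. The easiest way to find those choices is to run the pipeline on a few pilot or public ABIDE scans, noting every decision without comparing groups.

I would begin with these defaults:

- State one to three hypotheses, each naming the regions, connectivity measure and expected direction. Say what data exist and what you have already seen.
- For preprocessing, give the fMRIPrep version, template, atlas and denoising. A reasonable choice is 24 motion parameters plus white matter and CSF signals, 0.01 to 0.1 Hz filtering, and Fisher-transformed correlations. Choose whether global signal regression is primary, and report the other version too.
- For quality checks, specify who inspects registration, coverage and artifacts, blind to diagnosis, and what counts as failure. After denoising, correlate each connection with mean displacement, number of censored volumes and proportion retained, within each site. The last two, equivalent for equal scan lengths, can reveal effects of data loss that mean motion misses. Set a pass mark for each, conventionally over 95% overlap between the distribution of correlations and a permutation null, and say how you will revise denoising or exclusions if any fails, before comparing groups.
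- For exclusions, censor volumes above 0.3 mm framewise displacement, and drop people averaging above 0.5 mm before censoring or retaining under five minutes. Add diagnostic, IQ and medication criteria, and a rule for missing data.
- For statistics, write out the model, such as connectivity predicted by group, age, sex, mean displacement and site if relevant. Name the correction, such as Holm for a few connections or false discovery rate for many, and report effect sizes with confidence intervals.
- Justify the sample size after exclusions. About 64 per group gives 80% power for a standardized difference of 0.5 in one two-sided test at 0.05, and real effects may be smaller.

Strict motion limits tend to remove younger and more severely affected autistic participants, so plan to compare included and excluded people, and name one alternative threshold as a sensitivity analysis.

Send me a draft with uncertain choices marked, and we can settle them before registering. You can still deviate or explore later, provided you label it and explain why.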